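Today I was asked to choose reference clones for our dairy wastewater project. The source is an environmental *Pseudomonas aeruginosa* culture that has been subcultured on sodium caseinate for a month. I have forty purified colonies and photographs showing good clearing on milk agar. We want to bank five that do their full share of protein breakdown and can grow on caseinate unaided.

I cannot choose from photographs. Mutants in rpoS make normal halos while relying on neighbours for a secreted aminopeptidase, and could be a sizeable minority here.

I will streak all forty on ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, a nitrogen source such mutants generally cannot grow on. Anything barely growing after 24 hours at 37°C is out.

This test is supported only in PAO1, so I need our ancestor and an rpoS mutant alongside. Even my five favourites must show intact rpoS and good solo caseinate growth before banking.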